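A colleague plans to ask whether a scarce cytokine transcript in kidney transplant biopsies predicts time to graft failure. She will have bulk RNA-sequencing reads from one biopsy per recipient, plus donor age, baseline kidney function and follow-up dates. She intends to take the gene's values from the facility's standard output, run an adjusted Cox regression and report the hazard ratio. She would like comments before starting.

The regression is suitable, but the plan needs a second quantification of the same reads. With a scarce transcript, the ordering of patients can depend heavily on the pipeline, enough to move a result from null to just significant. Her single confidence interval would give no warning of that.

Such disagreement occurs for LHFPL5 in TCGA lung adenocarcinoma and clear cell kidney cancer. That is only one gene, so in transplant tissue it is a possibility to check. I recommend the following, which is practical although not proven superior to other approaches.

She should first designate the facility's output as primary, before seeing graft outcomes. Next, she should process the reads through another established pipeline and keep recipients who have both measurements and complete clinical information. For those people, she should calculate the Spearman correlation and the share who are above the median in one source but not the other.

Each source should then be log-transformed, unless it already is, and scaled to mean 0 and standard deviation 1 in that group. She should run her regression twice, changing only the expression column. The paper should name both pipelines and give both hazard ratios per standard deviation, with 95% intervals and the two agreement measures.

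If agreement is poor, she can correlate about 100 comparably scarce genes picked from each source separately, plus 100 abundant, variable ones. Disagreement among abundant genes calls for rechecking sample matching. Failing that, equally poor agreement in both scarce sets points toward low abundance, while a cytokine worse than nearly all of either set deserves a look at its annotation and coverage. None of this selects the better pipeline.

Virtually identical scaled values would justify one estimate with a sensitivity sentence. Concordant conclusions would support robustness to these pipelines, without counting as replication. If only one fit is significant, that alone does not show a statistical difference between them, and she should lead with her designated estimate and state that the finding depends on the source.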